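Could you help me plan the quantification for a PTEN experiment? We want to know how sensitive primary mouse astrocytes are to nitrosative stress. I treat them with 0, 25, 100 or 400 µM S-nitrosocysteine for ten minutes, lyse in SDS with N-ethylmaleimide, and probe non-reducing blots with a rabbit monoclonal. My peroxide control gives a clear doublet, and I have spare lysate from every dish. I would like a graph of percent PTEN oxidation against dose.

Build your graph from the loss of the reduced band. S-nitrosocysteine can oxidize PTEN into a form that a monoclonal detects poorly, so the reduced band fades without a matching faster band appearing. The usual oxidized/(oxidized + reduced) ratio then reads too low. Your peroxide doublet cannot rule this out, because the two oxidants may give different products.

1. Remove excess N-ethylmaleimide, then split every lysate, including the untreated ones, into three.
2. Add vehicle, 20 mM ascorbate or 20 mM DTT, and incubate for 30 minutes at 25°C in the dark.
3. Quench with non-reducing sample buffer containing 100 mM maleimide. Run matched aliquots on one gel.
4. Divide each reduced band by its lane's total-protein stain. Never normalize to summed PTEN, since that would cancel much of the loss you need to measure. Call the vehicle value R and the DTT value T.
5. Graph percent loss of reduced PTEN as 100 × (1 − R_dose/R_untreated).
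6. Check that T is steady from 0 to 400 µM. If it drops, consider degradation, cell loss, irreversible oxidation or incomplete reduction. If recovery is complete, you can also report 100 × (1 − R/T), the percent reversibly oxidized, which includes basal oxidation.
7. Compare the reductants. Recovery with DTT but not ascorbate supports a disulfide, whereas recovery with ascorbate suggests an S-nitrosothiol. Verify your ascorbate on a known S-nitrosothiol before trusting a negative result.

The evidence for this signal loss comes from one rabbit monoclonal in rat smooth muscle cells, and epitope masking is an inference, so let your astrocyte lysates decide. If summed PTEN falls with dose and returns with DTT, oxidized protein is escaping detection. If both bands resolve and their sum matches T at every dose, the usual ratio is fine. The band-loss formulas are not calibrated to absolute occupancy, and they miss modifications that alter neither mobility nor detection.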